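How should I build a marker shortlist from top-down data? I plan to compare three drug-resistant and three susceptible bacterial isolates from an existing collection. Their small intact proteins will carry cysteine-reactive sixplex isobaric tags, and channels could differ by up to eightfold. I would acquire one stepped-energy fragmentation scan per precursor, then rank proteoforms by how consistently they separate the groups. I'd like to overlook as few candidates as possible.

Change the acquisition first, so that each precursor gets a 25% CID scan for identification and an 80% HCD scan for reporters. Your ranking can only find markers among proteoforms that were quantified.

With small iodoTMT-labeled E. coli proteoforms at that channel spread, on an Orbitrap Tribrid with FAIMS, stepped HCD at 30/40/50% delivers six reporters for about one cysteine-containing identification in four. The ratios it does deliver look accurate, so an accuracy control gives no warning. The scan pair gives up about 30% of identifications and yields around twice as many quantified candidates.

With another bacterial species, it is still the sensible starting point. On another instrument type the payoff could differ, so run one pool both ways at your real ratios and keep whichever quantifies more.

Cysteine-free proteoforms are untagged and cannot become markers in this assay. Collect the paired scans, retain cysteine-containing proteoforms with all six reporters, and rank those by the size and consistency of the difference between resistant and susceptible isolates.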